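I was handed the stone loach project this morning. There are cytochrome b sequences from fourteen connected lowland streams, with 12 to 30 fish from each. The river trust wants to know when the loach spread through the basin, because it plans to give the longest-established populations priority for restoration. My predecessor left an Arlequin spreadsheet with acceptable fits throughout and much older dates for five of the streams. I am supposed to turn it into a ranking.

A quick ranking could call five streams ancient when all fourteen share one history. The spatial expansion model has room for a peak at zero and just one other. If my mismatch distributions have two nonzero peaks, τ will tend to settle on whichever dominates locally, and the test may still pass. Those acceptable fits tell me little until I see the curves.

I'll refit every stream that is polymorphic, since all meet the ten-sequence minimum, and draw expected over observed, marking any hump the fit skips. Then I'll pool streams with no major barrier between them, differentiated or not, because one stream can lose a hump by chance. Structure makes humps too, so I need to find the pooled ones within streams as well.

With one consistent, well-fitted hump, I can keep τ and its bootstrap interval. With two recurring humps, or two clumps of τ values, I mustn't average.

In that case I'll simulate one expansion and two in SPLATCHE, which I may have to modify. For two, I fill a grid and then seed an empty one with about 50 founders. I'll begin with 50 × 50 demes, capacity 50, migration 0.1 and growth 0.2, adjust for loach, take times from the humps, and copy our sample sizes. I'll check our curves against the mean and 95% envelope of 1,000 runs, and see whether single runs vary as our streams do. Nonsignificant Tajima's D or Fu's Fs won't put me off, as double expansions can easily leave both that way.

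Each supported hump gets years = mode × g/(2μL), using generation time in years, the per-site rate per generation, and alignment length. I'll give ranges over streams and plausible rates.

This approach has had little validation, and secondary contact or old subdivision could look similar. I'll map haplotype clusters, request nuclear markers, and tell the trust that any paired dates are provisional.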